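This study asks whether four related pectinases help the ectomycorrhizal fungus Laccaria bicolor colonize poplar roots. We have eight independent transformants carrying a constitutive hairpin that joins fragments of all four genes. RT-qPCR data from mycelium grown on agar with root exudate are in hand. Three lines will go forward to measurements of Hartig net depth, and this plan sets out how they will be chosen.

Selection will rest on each gene's expression in colonized roots. The agar data will serve only for comparison, because a target silenced there can escape or exceed wild-type levels in the plant, despite the exudate and the constitutive promoter. Evidence for this comes from a few pathogens, so our measurements will establish whether it applies here.

A wild-type time course will identify early and established stages covering every target's induction. All eight candidates, wild type and an empty-vector control will then be harvested from poplar at those stages, in biological triplicate.

We will assay each target and untargeted paralog with primers outside the hairpin fragments. ΔCq will be target Cq minus the mean Cq of stable, fungus-specific references. Subtracting the ΔCq of wild type in roots at the same stage gives ΔΔCq, and relative expression is 2^(−ΔΔCq), provided efficiencies are near 100%.

Lines will be ranked gene by gene, without averaging. If a gene escapes in all lines, we will redesign the hairpin or exclude that gene from our conclusions. Expression will be remeasured alongside net depth, and independent lines must agree.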